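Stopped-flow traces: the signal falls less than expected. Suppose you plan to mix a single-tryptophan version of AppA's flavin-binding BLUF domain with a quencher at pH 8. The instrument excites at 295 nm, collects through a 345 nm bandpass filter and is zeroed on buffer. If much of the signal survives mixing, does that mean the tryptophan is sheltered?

A filtered detector adds together every emitter in its band. This AppA domain emits substantially there even with no tryptophan, and zeroing on buffer leaves that light in. Repeat the shots with a tryptophan-free variant at matching concentration, pH and settings. If its signal is negligible, interpret your traces normally. Otherwise, repurify both proteins and compare again. If background persists, put 7-azatryptophan at the site, excite at 310 nm and detect at 380 nm. Confirm that labelled protein is active and unlabelled protein gives no signal through your new filter, then measure quenching of the label.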